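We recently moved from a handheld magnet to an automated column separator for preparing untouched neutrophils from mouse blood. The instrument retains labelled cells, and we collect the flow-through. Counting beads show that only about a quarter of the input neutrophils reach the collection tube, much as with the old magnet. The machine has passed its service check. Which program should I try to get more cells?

Changing programs is unlikely to fix a loss that both separators share. Platelets frequently cling to mouse neutrophils, probably dragging them into the retained fraction, and washing leaves them attached.

Remove platelets in vivo instead. Under an approved protocol, give depleting anti-GPIbα (about 2 µg/g intravenously) several hours to a day before collection, and verify a platelet drop exceeding 90%. A two- to threefold gain is plausible, without reported assay effects, but support is limited and kits differ. Check output divided by input neutrophils against isotype controls on your column.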